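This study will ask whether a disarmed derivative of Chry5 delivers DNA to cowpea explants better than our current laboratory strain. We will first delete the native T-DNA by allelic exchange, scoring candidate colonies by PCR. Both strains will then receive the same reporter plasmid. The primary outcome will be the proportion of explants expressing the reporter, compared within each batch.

The comparison requires a verified deletion, and suicide donors can give no detectable crossovers at this target. Further screening could therefore consume the schedule without supplying a strain.

Any stall will trigger checks of selection (no DNA), delivery (a replicating plasmid with identical resistance) and integration (junction PCR). We will correct failed controls and resolve any integrants normally. Passing controls without integrants will prompt a move to a replicating sacB donor with a selectable green cassette and red backbone, followed by counterselection for green-only colonies. Only sequence-confirmed derivatives that form no galls will enter the cowpea analysis.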